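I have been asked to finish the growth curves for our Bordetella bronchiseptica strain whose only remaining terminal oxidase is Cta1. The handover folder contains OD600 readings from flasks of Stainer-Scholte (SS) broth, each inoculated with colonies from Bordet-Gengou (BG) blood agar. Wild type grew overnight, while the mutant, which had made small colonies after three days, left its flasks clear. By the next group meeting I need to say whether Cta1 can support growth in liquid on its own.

I need to grow the mutant on SS agar before putting it into broth again. This strain fails in SS broth when picked straight from BG, but grows at nearly the wild-type rate after that passage. The old flasks changed its nutrition and moved it into liquid simultaneously, so repeating them could make a sufficient oxidase look useless every time.

Here is my schedule.

1. I will pour SS plates with about 1.5% agar and the same supplement as our broth.
2. I will streak the frozen mutant on BG for 72 hours at 37°C, start wild type a day later, and check hemolysis.
3. I will restreak typical colonies of both strains once on SS agar, so that their histories match. I am allowing two to three days at 37°C, with daily checks.
4. I will start at least three SS broth cultures per strain, each from a single SS colony, and shake them at 37°C.
5. I will dilute the starters to an OD600 of 0.1, roughly 3.5 × 10^8 CFU/mL.
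6. I will follow turbidity and viable counts, plating on SS agar or allowing 72 hours on BG. In air, stationary phase should arrive around 12 to 18 hours. Beyond about 30 hours, cells die with little change in OD600.

The evidence for this detour is qualitative, from one mutant background, and its mechanism is unknown. I will therefore also inoculate broth at equal density from each agar, alongside wild type. Growth only from SS agar would implicate the previous medium, whereas failure from both would suggest a real defect in this broth. Recovery need not involve a suppressor, but I will check by sequencing the recovered culture against its parent. Until then, I cannot call Cta1 insufficient.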